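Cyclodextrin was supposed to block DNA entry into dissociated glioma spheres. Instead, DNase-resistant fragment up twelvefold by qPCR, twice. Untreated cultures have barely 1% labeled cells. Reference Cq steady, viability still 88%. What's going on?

My best bet, assuming this is methyl-β-cyclodextrin, is that cholesterol extraction has made the membranes leaky, letting DNA bypass endocytosis. Freshly dissociated cells are already fragile, and 88% viability doesn't exclude this. The drug can block only the 1% that take up DNA, but can damage any cell. At equal DNA per cell, leakage in another 1% hides complete inhibition, and about 12% gives your result. DNase doesn't reliably remove this signal, and cells that reseal would score as viable. Leakage still needs confirming, but treat the pathway as untested for now. The steady reference argues against a normalization error.

Next is external DNA surviving the DNase, sheltered in clumps or debris. Cationic cyclodextrins can also complex and deliver DNA, so check which derivative you have. A real increase through another uptake route is possible, but I'd put it last.

The quickest discriminator is flow cytometry with your labeled fragment, with a membrane-impermeant dye present during the DNA incubation and a different colored viability dye at harvest. Look at all cells before gating tightly. DNA in dead cells means they are probably driving the qPCR, while DNA in cells carrying only the first dye suggests transient leakage. Sort the cells negative for both dyes and repeat the qPCR to see whether the increase survives.

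Alongside, add DNA to treated and untreated cells on ice and digest immediately. A high treated signal there points to incomplete digestion or rapid leakage. Also digest fragment plus cyclodextrin without cells. If digestion is the problem, wash with heparin, trypsinize to single cells, and use fresh DNase with magnesium and calcium after removing any EDTA.

For the next attempt, rest the cells for a couple of hours after dissociation, try 0.5, 1, 2.5 and 5 mM for 30 minutes, and wash before adding DNA. Aim to keep newly leaky cells well below your 1% baseline. Include cholesterol-loaded cyclodextrin, which should lack the effect if depletion is responsible. If no dose inhibits without leakage, switch to nystatin or a dynamin inhibitor, with a 4°C control. Titrate and check these too, since which drugs cause leakage varies with cell type, and assign a route only when independent inhibitors reproducibly lower internalized DNA. If intact cells really do contain more, confirm by live confocal imaging and test EIPA and cytochalasin D for macropinocytosis, with the same leakage check.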